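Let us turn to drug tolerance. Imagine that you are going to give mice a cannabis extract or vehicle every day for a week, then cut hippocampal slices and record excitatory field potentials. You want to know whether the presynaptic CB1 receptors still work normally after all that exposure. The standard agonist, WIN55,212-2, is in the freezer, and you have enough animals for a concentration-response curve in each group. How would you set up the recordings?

Put 2-AG and THC into the design beside WIN, and test each in slices from both groups. For 2-AG, run a whole curve, because a saturating dose can inhibit strongly even when potency has fallen.

Why go to that trouble? The warning comes from rat hippocampal cultures. There, at least one version of the HIV protein Tat makes 2-AG roughly four times less potent at excitatory synapses and strips THC of most of its effect, and yet the WIN curve keeps its midpoint and its maximum. So a normal WIN response can coexist with a poor response to the brain's own transmitter.

Labs don't all get that result, and it doesn't establish what happens in slices from drug-treated mice. You have to check. Find each agonist's half-maximal concentration in your vehicle slices, since culture doses may not carry over, and compare the groups there at one stimulation rate. If WIN looks normal while either of the others is weaker, confirm with full curves and stop using WIN by itself. Report these mice as having normal CB1 function only if all three drugs say so.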